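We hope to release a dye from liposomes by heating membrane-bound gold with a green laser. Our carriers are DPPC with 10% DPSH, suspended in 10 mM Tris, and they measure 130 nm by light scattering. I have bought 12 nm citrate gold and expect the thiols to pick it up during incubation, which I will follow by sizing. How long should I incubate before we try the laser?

Charge matters more than time here. DPSH's phosphate makes your carriers negative, so they repel citrate gold before sulfur can reach it. Measure their zeta potential in Tris and, if it is negative, replace some DPPC with cationic DOTAP, starting near 25% of total lipid mass. Confirm a positive reading, then stir the liposomes into the gold for two hours. Look for a higher Z-average with no free gold or aggregate peak. That proportion comes from DOPC membranes, and DOTAP alters DPPC melting, so recheck dye retention before irradiating.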